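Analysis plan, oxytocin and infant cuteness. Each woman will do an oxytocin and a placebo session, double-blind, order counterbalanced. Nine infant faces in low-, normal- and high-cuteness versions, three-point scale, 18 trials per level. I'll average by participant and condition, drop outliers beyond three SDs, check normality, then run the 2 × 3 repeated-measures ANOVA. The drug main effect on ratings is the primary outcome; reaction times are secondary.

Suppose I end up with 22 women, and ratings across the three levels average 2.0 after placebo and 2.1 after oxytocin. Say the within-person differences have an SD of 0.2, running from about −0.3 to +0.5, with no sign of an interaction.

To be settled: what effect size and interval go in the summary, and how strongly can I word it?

Report an increase of 0.10 points on the three-point scale, 95% CI 0.01 to 0.19, with dz = 0.50 (interval roughly 0.05 to 0.95). Suitable wording is: "Oxytocin slightly increased infant cuteness ratings, with no evidence that the effect depended on cuteness level, although its size is imprecisely estimated."

The standard error is 0.2/√22, or 0.043, and multiplying by 2.08 gives a margin of 0.089. The drug main effect is equivalent to a paired test on each woman's averages, giving t(21) = 2.35, F(1,21) = 5.5 and p ≈ 0.03.

Could a three-point scale break the normality assumption? This test depends only on the within-person differences, each built from 54 ratings per session. They extend two SDs either side of the mean, with no sign of the strong skew or outliers needed to distort it. Skewed reaction times would have no bearing on the ratings test, so the ANOVA stands.

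This is the prespecified primary outcome and supports a positive finding, but a lower limit near zero calls for modest wording.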